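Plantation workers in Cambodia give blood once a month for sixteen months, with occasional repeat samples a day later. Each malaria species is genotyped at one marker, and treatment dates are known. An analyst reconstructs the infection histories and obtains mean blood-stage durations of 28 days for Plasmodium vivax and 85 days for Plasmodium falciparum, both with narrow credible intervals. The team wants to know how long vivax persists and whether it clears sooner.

**1. Why should the team hesitate over 28 days?**

A relapse can share the preceding infection's allele, so three positive months could represent one infection or three brief episodes. The model tends to choose the episodes, which lowers both duration and time to relapse. Neither informative priors nor narrow intervals exclude this error.

**2. How should the analysis be done?**

First, model acquisition for each genotype, detection per sample, and Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Include relapse and liver-clearance rates for vivax. Use MCMC to sample parameters jointly with infection and clearance times, allowing for treatment and prophylaxis.

Second, build the detectability prior from the repeat samples, starting near 0.5 for vivax and 0.7 for falciparum.

Third, and most importantly, simulate this design over a grid of durations, shapes, detectabilities and relapse rates, including vivax means such as 30, 60, 90 and 120 days. Refit with the priors untouched and plot estimates against truth. Every duration yielding roughly 28 days stays plausible.

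Fourth, check falciparum separately. It is usually recovered, but comes out short with poor detection or small k.

Fifth, count runs of positive visits and refit vivax without relapses. Mostly isolated positives and another short estimate support brief infections, although missed detections also break runs. Discard every second visit to test the effect of sampling frequency.

**3. What can the team conclude?**

Unless the simulations recover long infections, 28 days is a probable lower bound on mean detectable duration, and the truth may lie well beyond the credible interval. These figures alone cannot show that vivax clears sooner. Relapses are probably overcounted, and individual recurrences should be assigned only probabilities. The bias is known from one model family with constant relapse rates and detectability, and may partly reflect misspecification, so it is not guaranteed and no standard multiplier repairs it.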